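How inactive is "inactivated"? To measure a reporter phosphatase in mice, researchers suppress the animal's own phosphatases with heat and an inhibitor. In kidney, an unidentified enzyme can carry on regardless, making the reporter seem active in an organ where it is absent.

A peptide-presenting protein mutated to escape T cells can also go on working. The crucial contacts differ between receptors, and the cells are probably sensitive enough to answer a damaged target. The chemistry differs, but each supposed blank still produces a signal.

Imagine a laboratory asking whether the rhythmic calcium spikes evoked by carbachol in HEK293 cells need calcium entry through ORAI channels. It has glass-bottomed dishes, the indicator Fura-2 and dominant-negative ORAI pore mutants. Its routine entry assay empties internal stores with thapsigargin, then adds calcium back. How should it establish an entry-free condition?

Reaching for a mutant would mean treating hindered machinery as missing machinery, which fails whenever the remainder is enough. Like the kidney enzyme, some channels may keep working, and like T cells, the spiking system appears to need little. Persistent spikes would make entry look unnecessary.

Indeed, a pore mutant can flatten the add-back without ending oscillations, probably because invisible influx refills the stores. This varies: ORAI1-E106Q largely stops HSG salivary cells but only partly inhibits HEK293. The laboratory should define zero by deleting all three ORAI isoforms or blocking entry with 5 µM gadolinium. It should then record spiking in 2 mM calcium, accepting a mutant as a complete block only if it matches that reference.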